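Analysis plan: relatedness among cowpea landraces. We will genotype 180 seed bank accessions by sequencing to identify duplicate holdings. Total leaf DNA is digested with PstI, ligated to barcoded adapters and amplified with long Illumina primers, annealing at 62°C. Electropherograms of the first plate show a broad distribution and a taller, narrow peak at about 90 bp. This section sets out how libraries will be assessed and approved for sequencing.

We will not classify the peak as primer dimer from its length. In common bean PstI libraries, a similar product most likely comes from mitochondrial DNA, apparently through partial primer annealing. That mechanism is inferred, and the source in cowpea must be tested.

We will therefore process water, lambda DNA, and cowpea nuclear, chloroplast, mitochondrial and total DNA identically. A peak with water or lambda will implicate reagents. A peak restricted to mitochondrial and total DNA will trigger two changes.

First, frozen, ground young leaf will be suspended in 100 mM Tris-HCl (pH 8), 50 mM NaCl, 0.5% Triton X-100 and 1% beta-mercaptoethanol to release organelle DNA. After 10 minutes at 200 g, only the nuclear pellet will be extracted.

Second, provided our primers anneal at 72°C, we will discourage partial matches by running 95°C for 2 minutes, about 24 cycles of 95°C and 72°C for 20 seconds each, and 72°C for 5 minutes.

Approval will require a diminished peak and a preserved broad distribution before gel selection at 200 to 500 bp, which would conceal a failure.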